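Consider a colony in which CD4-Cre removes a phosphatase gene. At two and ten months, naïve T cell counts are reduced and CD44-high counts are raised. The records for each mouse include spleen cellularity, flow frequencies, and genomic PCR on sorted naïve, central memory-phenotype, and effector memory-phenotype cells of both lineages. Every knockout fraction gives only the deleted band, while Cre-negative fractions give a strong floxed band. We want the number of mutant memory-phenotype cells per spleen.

Such counts arise as the sum of two lines of descent, one from thymocytes that deleted the gene and one from the small fraction, e, that did not. Let each undeleted thymocyte yield W cells in the CD44-high gate, and each mutant yield M. The undeleted share of that gate is then

f = eW / [eW + (1 − e)M].

When W and M are similar, f stays near e, below 1%. When mutants dwindle and undeleted cells expand into the space, W can dwarf M and f approaches 1. A gate containing N cells therefore holds N(1 − f) mutants, and the raw count can badly overstate them. Because W and M vary with subset, lineage, and age, f must be assessed in the population being counted.

Here it has been. The sorted CD44-high cells show only the deleted allele at both ages, so f is approximately zero and N(1 − f) reduces to N.

Multiply viable spleen cellularity by each subset's fraction of live cells, as usual. The increase belongs to mutant cells, whether it reflects altered differentiation or homeostatic expansion.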